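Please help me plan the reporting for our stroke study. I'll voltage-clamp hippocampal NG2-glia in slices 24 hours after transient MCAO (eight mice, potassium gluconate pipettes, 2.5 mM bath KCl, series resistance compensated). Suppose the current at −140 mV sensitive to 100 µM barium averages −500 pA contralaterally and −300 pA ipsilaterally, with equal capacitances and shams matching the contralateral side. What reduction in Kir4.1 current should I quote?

The loss is 200 pA out of 500 pA, and equal capacitances mean that the same proportion applies to current density. The matching shams support using the contralateral side as your baseline.

The main question is how well barium isolates Kir4.1. At 100 µM and −140 mV, block should be nearly complete, and missing the same fraction on both sides would leave the percentage unchanged. Barium also blocks other inward rectifiers, but Kir4.1 dominates this current in hippocampal NG2-glia, and most two-pore channels need higher concentrations. Even if an unchanged 50 pA came from other channels, the Kir4.1 reduction would only move from 40% to about 44%.

A shift in driving force could matter, since −140 mV is only about 40 mV below the potassium equilibrium potential. However, explaining the whole effect would take a shift of roughly 16 mV, and your bath and pipette set the potassium concentrations on both sides. Residual series resistance of, say, 4 MΩ would cost only about 1–2 mV at these currents, slightly understating the difference.

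Quote a reduction of about 40%. You could write, "Kir4.1-mediated current, measured as the current sensitive to 100 µM Ba²⁺ at −140 mV, was 40% lower in ipsilateral than contralateral NG2-glia 24 hours after MCAO (−300 versus −500 pA)." Give the confidence interval from the paired values for the eight mice, alongside the capacitance and sham data.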